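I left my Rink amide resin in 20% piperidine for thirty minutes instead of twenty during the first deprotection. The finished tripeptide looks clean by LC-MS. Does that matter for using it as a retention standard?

No, it doesn't matter, and you can use the tripeptide as your retention standard. The Rink amide linker is stable to piperidine, and resins routinely accumulate hours of exposure during longer syntheses. At the first deprotection you were only removing Fmoc from the linker, so there was no peptide present to undergo side reactions. A clean trace with the expected mass is the evidence you need, and there is no reason to remake it.

A few ordinary habits will help it perform well as a standard:

- Prepare a stock at about 1 mg/mL in water, with a little acetonitrile if needed, and freeze small aliquots at −20 °C. Keep the rest as a dry solid.
- Dilute it to around 0.05 to 0.1 mg/mL in your starting mobile phase for UV detection, or considerably further for MS. Strong injection solvents can distort the peak of a short peptide.
- Check that it elutes well clear of the void. If it comes too early, start at 2% acetonitrile or use a column designed for fully aqueous conditions.
- Inject it three times to establish the normal scatter, then include it in the same run as your samples. Retention shifts with the column, temperature and acid additive, particularly between TFA and formic acid.

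If you are using it to identify the same tripeptide in another sample, remember that Rink resin gives the C-terminal amide, which is about 1 Da lighter than the free acid and may elute differently. For a general retention marker, just note the thirty minutes in your notebook and carry on.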